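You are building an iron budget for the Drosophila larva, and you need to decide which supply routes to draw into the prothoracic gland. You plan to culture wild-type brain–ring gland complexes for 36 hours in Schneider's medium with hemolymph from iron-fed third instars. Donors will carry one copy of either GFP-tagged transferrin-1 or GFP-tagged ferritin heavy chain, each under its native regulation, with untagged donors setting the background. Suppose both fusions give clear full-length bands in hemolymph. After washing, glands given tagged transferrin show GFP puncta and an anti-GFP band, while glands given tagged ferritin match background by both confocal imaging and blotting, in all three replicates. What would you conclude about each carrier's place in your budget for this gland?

Your readout counts GFP retained in the gland, while your budget needs iron delivered, so start with the exchange rate for each carrier. Insect transferrin-1 carries about one iron atom, giving at most one per GFP. A ferritin shell has twelve heavy chains, perhaps six of them tagged in your donors, and after iron feeding it could plausibly hold one or two thousand iron atoms. That is a few hundred per GFP.

Suppose your assays can detect a twentieth of the transferrin signal. Ferritin sitting just below that limit could still have brought in roughly ten times as much iron. Equal delivery would need well under one percent of the transferrin signal, which could easily look like background.

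Turnover probably widens the gap. Ferritin is expected to surrender its iron in lysosomes, where GFP is dimmed and eventually digested. If the tag survives a few hours, you see only the last fraction of a 36 hour delivery. Transferrin could also be undercounted if it recycles, but each molecule would need over a thousand trips to match one shell.

Other explanations worry me less. Full-length bands in hemolymph argue against missing or cleaved fusions at the start, and untagged donors account for autofluorescence. Transferrin puncta fit endocytosis, although they don't show iron release. The tag might hinder ferritin's passage through the basement membrane, but you needn't assume that to explain a blank. Three replicates and two methods don't rescue the negative, because all of them count the same tag.

I would draw transferrin as a supported uptake route with unmeasured iron flux, and keep ferritin as an unresolved route that could still be the larger. Before weighting either arrow, measure gland uptake of isotopic iron loaded into each untagged carrier, supplied at its hemolymph concentration. I am very confident these results cannot exclude ferritin, though they give no positive evidence that the gland uses it.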